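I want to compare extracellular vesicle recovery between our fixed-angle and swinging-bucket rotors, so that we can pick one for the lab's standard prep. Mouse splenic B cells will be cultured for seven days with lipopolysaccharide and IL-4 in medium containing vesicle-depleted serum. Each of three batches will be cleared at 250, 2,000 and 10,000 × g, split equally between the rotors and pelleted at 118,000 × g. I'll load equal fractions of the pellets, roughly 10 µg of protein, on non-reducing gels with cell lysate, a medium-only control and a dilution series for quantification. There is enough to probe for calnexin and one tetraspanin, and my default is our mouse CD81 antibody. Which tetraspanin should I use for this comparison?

The marker has to be present on these vesicles, give a measurable signal and report the same thing for both rotors. Because each batch is split after clearing, the rotors receive identical material, so changes in expression over seven days of stimulation cannot favour either one.

The main risk is choosing a tetraspanin that the cells barely make. CD81 is part of the B-cell coreceptor complex with CD19 and CD21, is broadly expressed on mouse B cells and is expected on their small vesicles. CD9 is more dependent on subset and differentiation, being associated with marginal-zone cells, B-1 cells and plasma cells. CD63 is largely endosomal and runs as a glycosylated smear that is harder to quantify. Neither offers an evident advantage.

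Sensitivity comes next. Some of the 10 µg will be residual serum protein and secreted immunoglobulin, but even if only a tenth were vesicular, a microgram is a reasonable load for an abundant tetraspanin. Non-reducing conditions preserve the disulfide-dependent epitopes that many CD81 antibodies need, and the dilution series will reveal a weak or saturated signal. Loading equal fractions also preserves the recovery difference, which loading equal protein could erase.

Bovine vesicles that survive serum depletion could contribute signal, but the medium-only control tests that directly. Calnexin, compared with the lysate, will flag cellular debris. CD81 will not represent every vesicle, but neither would any other single tetraspanin, and recovery of the same marked population is a fair basis for choosing a rotor.

One background escapes the medium-only control. B cells given lipopolysaccharide and IL-4 secrete plenty of antibody, some of which may reach the pellet. On a non-reducing gel, intact immunoglobulin runs at 150 kDa or above, well clear of CD81 at roughly 22 to 26 kDa. Free light chain could run nearby, but it should largely stay in the supernatant and would appear only if the detection reagent recognized mouse immunoglobulin. That affects the choice of secondary, and switching to the similarly sized CD9 would not help.

Use your CD81 antibody and run the comparison as planned, detecting it with a reagent that does not bind mouse light chains.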